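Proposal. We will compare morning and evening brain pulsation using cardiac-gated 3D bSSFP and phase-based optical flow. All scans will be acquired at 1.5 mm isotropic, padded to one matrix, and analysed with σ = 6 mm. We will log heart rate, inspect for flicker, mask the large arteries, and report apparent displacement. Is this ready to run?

Review. Whenever sub-voxel movement is calculated from intensity, I ask how much each voxel lumps together, because the fluctuating brightness of a mixture may be mistaken for motion. With this method, brain voxels coarser than about 1.8 mm can exaggerate displacement even when matrix and smoothing match, probably by mixing tissue with cerebrospinal fluid. A coarser evening scan could thus create a false daily rhythm.

Here, however, both sessions use 1.5 mm. That lies within the 1.2 to 1.8 mm range where estimates are consistent, and there is no change of resolution to confound time of day. Run the protocol as written, and compare each participant's two amplitudes directly.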